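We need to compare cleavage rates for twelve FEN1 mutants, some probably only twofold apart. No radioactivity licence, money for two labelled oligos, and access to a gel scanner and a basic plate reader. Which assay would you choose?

I'd use a continuous fluorescence assay in the plate reader, with a gel check. Full progress curves and easy replication make twofold differences much easier to establish.

Spend one label order on a flap strand with 5′ FAM and an internal quencher in the downstream duplex, so that cleavage separates them. Spend the other on the same strand with FAM alone for gels. Anneal each with a slight excess of unlabelled template and upstream strands to make a double flap, with a 5′ flap of about five nucleotides and a one-nucleotide 3′ flap.

Start with 50 nM substrate in 50 mM HEPES at pH 7.5, 100 mM KCl, 8 mM magnesium chloride, 1 mM DTT and 0.1 mg/mL BSA. Use black plates at a steady temperature, reading near 485/520 nm. Titrate enzyme from about 1 pM to 1 nM, fit the first 10% of cleavage, and divide by enzyme concentration. Repeat on three days with wild type on every plate. Measure all protein concentrations side by side, since errors there can easily mimic a twofold effect.

Confirm cut sites and close rankings on 20% urea gels, stopping samples in formamide with EDTA. Gels become the main assay if your reader lacks fluorescence or the mutants are very slow. Product release can mask changes in chemistry, so mechanistic claims need single-turnover measurements, usually by quench flow.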